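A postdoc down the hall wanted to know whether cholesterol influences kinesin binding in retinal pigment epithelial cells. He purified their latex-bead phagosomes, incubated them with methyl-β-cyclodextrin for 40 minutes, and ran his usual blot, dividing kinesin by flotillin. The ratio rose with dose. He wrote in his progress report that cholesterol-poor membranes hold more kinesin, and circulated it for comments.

The rise could come entirely from flotillin, because the relative ratio equals kinesin's surviving fraction divided by flotillin's. Late macrophage phagosomes illustrate the danger. Brief extraction roughly halves their flotillin and Rab7, while dynein merely becomes less clustered. Dynein over its recruiter Rab7 appears to double, and transport can falter despite full motor retention. That picture isn't uniform across labs, and his motor, cells and timing differ, so he must measure retention himself.

The essential repair is to equalize phagosomes using OD600 and a bead calibration curve. He should then plot kinesin, flotillin and any suspected recruiter separately against dose, using linear exposures and checking depletion with filipin.

For arrangement, he should trace at least 20 immunostained circumferences per condition by blinded confocal imaging, reading the mean as quantity and the standard deviation as clustering.

Claims about activity need motile fraction, velocity and trap time above half-maximal load at matched stall forces, plus treated kinesin-coated beads. Attributing any defect to dispersal needs a further treatment that demonstrably scatters kinesin while sparing cholesterol, recruiter and motor.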